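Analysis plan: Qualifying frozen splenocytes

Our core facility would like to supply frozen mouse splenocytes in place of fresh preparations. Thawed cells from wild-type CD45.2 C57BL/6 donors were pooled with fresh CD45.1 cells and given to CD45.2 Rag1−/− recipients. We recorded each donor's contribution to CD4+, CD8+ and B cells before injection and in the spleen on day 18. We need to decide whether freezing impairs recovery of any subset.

Only the CD45.2 cells were frozen, so storage is confounded with strain. In this setting, untreated CD45.2 CD8+ cells may end up at half to a tenth of their competitors' numbers, even when CD4+ and B cells keep pace. Support for that range is sparse, so we will repeat the transfer with an otherwise identical fresh CD45.2 versus fresh CD45.1 arm. Each mouse's CD8+ score will be log2(final ratio/starting ratio), using CD45.2 over CD45.1. The freezing effect will be the frozen arm's mean minus the fresh arm's, reported with a confidence interval.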